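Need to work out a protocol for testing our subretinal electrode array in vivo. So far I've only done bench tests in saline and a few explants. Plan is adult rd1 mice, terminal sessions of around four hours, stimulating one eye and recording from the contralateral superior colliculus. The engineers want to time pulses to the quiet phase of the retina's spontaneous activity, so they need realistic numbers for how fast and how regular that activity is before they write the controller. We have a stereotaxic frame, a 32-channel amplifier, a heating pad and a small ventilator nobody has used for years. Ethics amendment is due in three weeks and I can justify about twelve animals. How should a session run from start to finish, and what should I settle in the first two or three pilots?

Have the controller track a rhythm of roughly 10 to 15 Hz, adjustable from 3 to 20 Hz. Expect a broad spectral peak, about 5 Hz wide, so assume phase is predictable for only a cycle or two. These are provisional figures for ketamine/xylazine. Avoid urethane, tempting as it is for long sessions: it can slow the rhythm and make it much more regular, so the engineers would design for an unrealistically easy target.

1. Induce with ketamine/xylazine (100/10 mg/kg intraperitoneally), topping up with a third of the ketamine dose as reflexes require. Omit benzodiazepines, which can suppress the rhythm. Agree this with your vet.
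2. Maintain 37 degrees, give oxygen and warm saline, and monitor breathing. Skip the ventilator unless serviced.
3. Open the craniotomy, dilate the pupil, insert the array transsclerally and check placement and impedance.
4. Lower the probe about 0.5 to 1 mm lateral, just anterior to lambda and 1 to 1.5 mm deep, then find the responsive region.
5. Record ten minutes of baseline, then find threshold with charge-balanced biphasic pulses (0.5 ms per phase), within your electrodes' charge limit.
6. Interleave quiet-phase, opposite-phase and random pulses, repeating baselines.
7. Finish with intravitreal tetrodotoxin to confirm retinal origin, then euthanise.

Use three pilots to settle surgery, artefact recovery, four-hour stability and top-up schedule, leaving nine experimental animals. Measure frequency, cycle variability and the lag from retina to colliculus before and after top-ups, and give the engineers raw traces. Put isoflurane in the amendment as a fallback, checking that frequency and peak width both hold before switching.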